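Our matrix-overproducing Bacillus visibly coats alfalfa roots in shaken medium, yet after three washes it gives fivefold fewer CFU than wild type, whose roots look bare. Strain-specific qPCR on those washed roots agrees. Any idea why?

My best bet is that the coat comes off in your washes. Excess matrix can make cells stick to each other better than to the root, so the layer peels away in sheets, while a thin, invisible wild-type population stays put. The qPCR agreement argues against clumping on the plates as the main explanation, but both assays only see what survived washing.

These are the possibilities, likeliest first:

1. The coat sloughs off. Look for flakes in the washes and bare roots afterwards. Replace pouring, pipetting or vortexing with two slow dips in fresh medium, supporting the root in a small mesh basket, and report loosely and firmly attached cells separately.

2. The coat is mostly matrix. Overproducers can make a lot of material with few cells, and often grow more slowly or swim poorly. If the coat survives washing, stain it with SYTO 9 and check cell density. Sparse cells would mean your lower count is real.

3. Both assays under-recover the mutant. Matrix can hold cells on the root and hinder DNA extraction, and spores resist lysis. Homogenize whole roots for plating, check microscopically that clumps have broken up, and use bead beating for DNA.

To tell these apart in one experiment, photograph roots of both strains before and after each wash, and keep every wash. Measure the washes, the washed roots and a parallel set of unwashed roots, using about five plants each and normalizing to root length or weight. Pellet and bead beat the washes for qPCR, because a whole flake can plate as one colony.

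If the mutant is high on unwashed roots and the missing cells appear in the washes, it accumulates well but anchors poorly, so treat its washed counts as lower bounds. If it's low throughout, and harsher disruption doesn't raise it, the coat holds few cells. Should even gentle rinsing strip it, image the roots undisturbed in their wells and compare thickness and coverage there.

Loose clumps may also seed new roots, so a strain that sheds can still be a good colonizer. To check yours, move a gently dipped seedling of each strain into its own well of fresh medium beside a sterile seedling. Shake at about 90 rpm for 48 hours, then dip the new root and count CFU per mm, using at least six pairs per strain.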